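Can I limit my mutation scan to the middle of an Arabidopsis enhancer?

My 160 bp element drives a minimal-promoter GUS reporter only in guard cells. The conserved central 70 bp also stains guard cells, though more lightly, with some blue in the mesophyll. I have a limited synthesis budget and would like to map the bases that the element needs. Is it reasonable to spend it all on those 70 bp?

Save some for the ends. You know that the center can work with them deleted, but you have not tested it with them mutated, and the answers can be opposite. The two edits produce different junctions and spacing. Compact enhancers can also interleave activation and repression, and your mesophyll staining suggests that the center is no longer under its normal control.

I would proceed as follows, giving step 2 priority.

1. Choose the shortest fragment that stains only guard cells as your standard. Let it extend past the conserved region, since strict alignments can miss functional edges.

2. Order six variants. Three lack the left end, the right end, or both. The other three carry unrelated sequence of identical length in those positions. Leave the center untouched, and be ready for some plants to show no stain anywhere.

3. Score guard cells, mesophyll, and other tissues separately under identical staining conditions. Test the center in reverse orientation too. A paler or broader pattern means that a fragment cannot stand in for the standard.

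4. If deletions stain and substitutions do not, try another replacement sequence and some native fragments of intermediate length. Activity need not decline smoothly as you trim. A chance repressor site is possible, but is less plausible if each end silences on its own.

5. Verify every negative in several independent transformants carrying the selection marker, stained alongside the standard.

6. Halve the center and mutate it in blocks, watching for gains as well as losses. Rebuild the interesting mutations in the standard, and state which background supports each claim.

The evidence behind this warning is narrow and comes from animal reporters, so your ends may turn out to tolerate replacement. Step 2 will tell you. Conclusions about the native gene would require edits at that locus.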